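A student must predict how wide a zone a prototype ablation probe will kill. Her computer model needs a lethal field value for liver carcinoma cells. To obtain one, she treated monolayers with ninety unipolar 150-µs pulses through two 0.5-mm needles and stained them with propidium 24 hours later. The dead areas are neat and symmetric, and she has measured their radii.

**1. Can these radii support her prediction?**

They cannot do so reliably. Such long pulses can cover a thin cathode with insulating bubbles, altering the field unpredictably at both needles. Overnight detachment and regrowth can also shrink lesions without spoiling their symmetry. A radius 20% too small inflates the threshold by about 25%, so her model would predict too narrow a zone.

**2. How should she obtain the input?**

She should repeat the treatment in well-buffered medium with a 1.2-mm cathode and 0.5-mm anode, centered 2.2 mm apart, and stain at 2–4 hours. She then measures r from the anode center to the border, perpendicular to the line between the electrodes. The threshold is V × e(r), where V is her voltage and e(r) comes from simulating her setup at 1 V.

**3. What must she verify?**

Findings differ among laboratories, so these settings may not transfer. She should look for gas, stain separate wells over 24 hours to find the largest lesion after resealing, and confirm the threshold at another voltage. The predicted zone still requires validation in tissue.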